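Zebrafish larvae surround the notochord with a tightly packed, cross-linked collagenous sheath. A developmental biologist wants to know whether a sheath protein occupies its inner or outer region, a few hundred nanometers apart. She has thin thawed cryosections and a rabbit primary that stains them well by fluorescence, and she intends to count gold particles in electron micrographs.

Particle counts depend on both bound primaries and the gold's access to them. Fluorescence establishes only the first. If dense matrix hinders bulky conjugates, even abundant antigen yields few particles. An unconjugated antibody may penetrate better and offer additional reachable sites.

She should therefore apply rabbit primary, unconjugated goat anti-rabbit IgG, and finally gold anti-goat, washing between layers and avoiding goat serum. The extra distance, up to roughly 10–15 nm, is small beside her separation. Because the evidence is limited and the mechanism unproven, she should check against two-layer and no-primary sections.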